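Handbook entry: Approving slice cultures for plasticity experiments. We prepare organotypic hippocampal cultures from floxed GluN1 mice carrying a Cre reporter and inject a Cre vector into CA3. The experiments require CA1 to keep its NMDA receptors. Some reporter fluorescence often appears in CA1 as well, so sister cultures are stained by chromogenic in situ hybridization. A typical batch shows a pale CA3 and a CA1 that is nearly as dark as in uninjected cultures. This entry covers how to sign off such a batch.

1. Wherever Cre has reached CA1, base approval on individual cells scored for NMDA currents. Deletion occurs cell by cell, and a nonlinear stain over a crowded layer can look almost normal with roughly half the neurons lacking currents. Evidence for that size is slim and does not predict our cultures, so measure it.

2. Use the reporter to choose regions, then sample cells regardless of fluorescence. A reporter switches on after one recombination event, whereas receptor loss takes two. Include cultures from several pups and Cre-free floxed controls, all at the culture age used for experiments. Regions where Cre was never active are of much less concern.

3. Record spontaneous excitatory currents near −77 mV in magnesium-free solution with 15 µM glycine and GABA receptor blockers. These conditions unblock NMDA channels, supply their co-agonist and remove inhibitory events.

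4. Wash in 20 µM NBQX to silence AMPA receptors. Mark the cell positive if slow events continue and 50 µM D-AP5 then abolishes them. Mark it negative if it had only fast events and NBQX removed them.

5. Validate the scores, because a poor recording can imitate a knockout. Essentially all controls must be positive, and each negative cell must have shown clear baseline events. The twenty largest events in two minutes of baseline should rise and decay faster in negative cells.

6. Log negative cells divided by cells tested, the number of pups, and an exact binomial interval, allowing for clustering when cells share a donor. Do not substitute mean current, which cannot separate mosaic loss from an even reduction. A margin d takes about 3.84p(1−p)/d² independent cells for an expected fraction p, or 43 cells for ±0.15 at p = 0.5.

7. Limit the conclusion to synaptic receptors, since those are what the assay detects. Label any unrecorded batch "CA1 signal slightly reduced; substantial mosaic loss possible; function untested," so that nobody takes it for intact.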